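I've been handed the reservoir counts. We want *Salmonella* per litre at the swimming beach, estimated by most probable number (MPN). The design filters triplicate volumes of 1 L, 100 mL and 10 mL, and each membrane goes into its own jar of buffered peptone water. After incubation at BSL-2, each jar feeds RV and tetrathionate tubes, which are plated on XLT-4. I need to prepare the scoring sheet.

The MPN calculation treats a negative jar as one that received no *Salmonella*. Can two negative broths tell me that? They cannot, because cells from surface water sometimes remain culturable in the pre-enrichment yet fail in both broths. Collecting them on membranes doesn't undo their time in the reservoir. Every jar I misclassify will pull the estimate down, and replicates share the same weakness.

My sheet therefore needs a third column, for an XLT-4 plate streaked directly from each jar as I inoculate its tubes. I'll incubate the plates at 37°C, inspect them at 24 and 48 hours, and run PCR on up to three purified suspects. A jar counts as positive if any column holds a confirmed isolate, and as negative only if none does. That combined pattern goes into the MPN table.

I'll keep all three columns all year, since broth recovery can shift with season. The backing for this is slim and comes from swabs, and competitors from plain peptone water could overgrow my direct plates. I'll note overgrowth and calculate a broth-only MPN alongside to see what the addition buys.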